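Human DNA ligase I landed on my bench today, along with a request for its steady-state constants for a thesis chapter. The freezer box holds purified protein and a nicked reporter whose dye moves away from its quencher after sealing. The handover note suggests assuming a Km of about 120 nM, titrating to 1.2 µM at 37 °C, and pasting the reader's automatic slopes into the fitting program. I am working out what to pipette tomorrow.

A quick fit of all those slopes could give me a Km and kcat that are both too small. Beacons can be slow to brighten at high concentration, which the software would read as slow catalysis. If I accommodated the dip with substrate inhibition, I could put a fictitious Ki in the thesis.

So the main decision is to stay under roughly 300 nM. I'll pipette 11, 22, 45, 75, 110, 150, 190 and 225 nM, three wells each, with ATP saturating. I'll try 1 nM ligase and cut back if the bottom wells deplete too soon. Since the ceiling is known for only one beacon–enzyme pair and its cause is untested, I'll scout mine with 300, 600 and 1,200 nM.

I also need dilution series of nicked reporter and of a sealed version, made with one unbroken strand replacing the two short ones. The nicked form isn't dark, so my conversion factor is sealed slope minus nicked slope. I can't count on standards to fix a delay.

Before fitting, I'll look through the curves myself and place the cutoff safely below any lag or falling rate. A downturn means a gel: I'll ligate fluorescently end-labelled, quencher-free DNA at every concentration in matching conditions, stop early, and separate it with urea. I'll compare fraction ligated × concentration, as saturation alone lowers the fraction. Inhibition stays off the table unless that quantity falls. High wells with no lag that match the gel can go back in.

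Then I'll divide the usable initial slopes by my factor, fit v = Vmax[S]/(Km + [S]), calculate kcat = Vmax/[E], and record the exclusions with reasons. Twice Km gets me just two-thirds of Vmax, so I'll call kcat extrapolated and see whether deleting the top point moves it. A Km approaching the ceiling would send me to gel time courses.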